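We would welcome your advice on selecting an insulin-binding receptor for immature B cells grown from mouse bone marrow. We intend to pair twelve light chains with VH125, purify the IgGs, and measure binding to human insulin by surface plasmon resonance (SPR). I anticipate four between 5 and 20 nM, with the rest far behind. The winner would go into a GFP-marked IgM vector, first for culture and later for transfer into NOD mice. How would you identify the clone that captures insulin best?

Make vectors for all four. SPR separates nanomolar from micromolar binders in this family, but a clone that appears twofold worse can hold insulin about ten times longer on cells, with around four times the occupancy after low-nanomolar loading and washing. This is known for one VH125 pair, and your panel is similar enough that choosing on cells is the best bet.

First, make the comparison fair. Express the four alongside a nonbinding control, stain surface immunoglobulin with a Fab so that you don't crosslink it, and analyze only cells with matching receptor levels.

Next, take the two measurements that will decide the matter. For occupancy, titrate singly biotinylated insulin on ice until the signal plateaus, subtract background, and divide by the corrected plateau. Do this again with unlabeled insulin, detected by a noncompeting antibody after fast washes of identical length. For retention, load labeled insulin, add an excess of unlabeled competitor, and sample over time. Fit signal = background + amplitude × exp(−koff × t), and report 0.693/koff as the half-life.

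For supporting evidence, load 6 nM biotin-insulin, crosslink with avidin, and record calcium flux, which probably tracks retention. Don't judge binding from flux with micromolar soluble insulin, because the faster-dissociating clone can win there.

Before predicting anything in mice, confirm the order at 37 °C with mouse insulin. Start with 0.1 nM to 10 µM and rank at the physiological, subnanomolar end. Capture also varies with strain, so measure it in your intended hosts. Give MHC-matched recipients a sublethal 400 rads, transfer 0.5–2 million GFP-marked cells, and stain for bound insulin about a week later. Capture in animals agrees with cell ranking, but across different mouse models, so the approach is workable without being proven better.

Advance the clone with the best occupancy and retention on cells, even if SPR places it second.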